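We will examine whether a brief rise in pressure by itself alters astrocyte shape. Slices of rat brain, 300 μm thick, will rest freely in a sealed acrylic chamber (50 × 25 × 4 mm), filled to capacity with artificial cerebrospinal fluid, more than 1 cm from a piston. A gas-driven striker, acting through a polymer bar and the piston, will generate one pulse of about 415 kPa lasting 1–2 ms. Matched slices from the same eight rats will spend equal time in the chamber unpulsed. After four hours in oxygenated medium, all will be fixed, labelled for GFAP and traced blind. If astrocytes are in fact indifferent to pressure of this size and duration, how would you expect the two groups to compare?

The two groups should look alike, with process length, branching and cell body size differing only by sampling variation.

The main question for a piston-driven design is whether the pulse also throws or stretches the loose slice, since deformation could alter astrocytes even if pressure did not. That would require substantial fluid movement or a steep pressure gradient across the tissue, and this chamber provides little of either. It is sealed and completely filled, and 415 kPa compresses water by only about 0.02%, or roughly 1 μL of the 5 mL present. Flexing of the acrylic will allow somewhat more displacement, but there is no free surface or outlet to support a surge.

Sound crosses the chamber's length in roughly 35 microseconds, far less than the 1–2 ms pulse, so pressure rises almost uniformly around the slice. Brain tissue is close to the medium in both density and compressibility, and will follow any slight fluid movement with very little shear. It also lies well clear of the piston.

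Slicing, time in the sealed chamber and four hours of incubation may all change astrocyte appearance, but the matched slices share these, and tracing is blind. With the rat as the unit of analysis, the eight paired differences should scatter around zero. The design is a fair test of pressure by itself.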